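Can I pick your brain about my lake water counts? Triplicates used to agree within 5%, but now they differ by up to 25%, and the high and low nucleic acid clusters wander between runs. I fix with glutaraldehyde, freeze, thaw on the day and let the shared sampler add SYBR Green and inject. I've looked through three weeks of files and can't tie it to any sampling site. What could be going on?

My best bet is inconsistent staining in the shared sampler. Variable dye delivery or incubation would both move the clusters and push dim, low nucleic acid cells below your threshold, regardless of site.

The quickest test is to thaw and pool one sample, then run five replicates stained by the sampler and five stained by hand. Use the same dye at 1x for 15 minutes in the dark, add beads, and inject the manual set directly. Then work through these causes:

1. If only the automated set varies, suspect dosing, mixing or residue from another user. Prime out bubbles, check the syringe and valve for leaks, and weigh repeated water dispenses. Rinse thoroughly, since leftover bleach destroys the signal, and make sure every sample gets the same incubation time and temperature.

2. If both sets are dim or variable but the beads are steady, try fresh SYBR Green. Make the working dilution daily in filtered TE at pH 8 from single-use stock aliquots, because dilute dye keeps poorly.

3. If bead fluorescence or event rate also wanders, look at the cytometer's fluidics. Plot fluorescence against time, clear bubbles, clean the flow cell and check the sheath filter.

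4. If both pooled sets are tight, suspect differences between your frozen aliquots, or an intermittent sampler fault. Use fresh glutaraldehyde at a consistent concentration, flash freeze, store at minus 80 °C, and thaw in small batches, vortexing and measuring within about an hour.

It's also worth re-sorting those three weeks of files by run position, time since thawing and who used the sampler before you. Bad first samples suggest an unprimed dye line or cleaning residue, while steady drift suggests waiting time.

Until it's fixed, stain by hand if that restores your 5%, and include an aliquot of one frozen reference sample in every session. Rerun samples whose low cluster touches the threshold, because regating can't recover events that were never recorded.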